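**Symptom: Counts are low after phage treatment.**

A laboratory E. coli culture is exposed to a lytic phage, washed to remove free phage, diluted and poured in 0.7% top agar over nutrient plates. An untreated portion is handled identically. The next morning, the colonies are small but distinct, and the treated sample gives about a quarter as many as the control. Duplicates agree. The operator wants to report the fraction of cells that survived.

**Action:** Calculate survival as usual. Overlay firmness is a concern when counting plaques, which require phage to spread through the gel. In that case, 0.5–0.75% agar can lower titers severalfold, and 0.3% ordinary agar is a better starting point than either firm agar or agarose. These plates are scored for colonies, which grow where each cell is trapped, so the 0.7% overlay can stay. Compute CFU/mL as colonies ÷ (mL plated × dilution), divide the treated value by the control value, and report about 25% survival.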